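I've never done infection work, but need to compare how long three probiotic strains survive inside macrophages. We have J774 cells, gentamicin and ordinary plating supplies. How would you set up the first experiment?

I'd run a gentamicin protection assay at 2, 4, 8 and 24 hours, with triplicate wells per strain and uninfected controls. First confirm that 100 µg/ml gentamicin kills each strain in your culture medium within an hour, since some probiotics tolerate it.

1. Seed 200,000 J774 cells per well in 24-well plates overnight without antibiotics, using one plate per time point.
2. Wash bacteria from the same growth phase and add ten per macrophage. Plate the inoculum to check the dose.
3. Spin at 300 g for five minutes, then incubate for an hour at 37°C.
4. Wash three times with warm PBS and add 100 µg/ml gentamicin for an hour. This gives your two-hour baseline. Keep the remaining wells in 10 to 20 µg/ml.
5. At each time point, wash three times and lyse in 0.5 ml of 0.1% Triton X-100 for ten minutes. Use sterile water if a strain is sensitive to detergent.
6. Plate tenfold dilutions on suitable agar, such as MRS for lactobacilli, incubating anaerobically for bifidobacteria.

Express survival as a percentage of each strain's baseline, because uptake will differ. Plate some final wash to check for extracellular survivors, and inspect the monolayers, since lost cells look like killing. Vortex lysates well to break up clumps. Repeat on three separate days, adding 48 hours if plenty survive.

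Bacteria that exit alive into the gentamicin also look cleared. This may not apply to your strains, but if one drops unusually fast, wash spare wells and plate both supernatant and lysate after two hours without antibiotic. Shorten that window if colony counts rise in macrophage-free supernatant over the same period.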